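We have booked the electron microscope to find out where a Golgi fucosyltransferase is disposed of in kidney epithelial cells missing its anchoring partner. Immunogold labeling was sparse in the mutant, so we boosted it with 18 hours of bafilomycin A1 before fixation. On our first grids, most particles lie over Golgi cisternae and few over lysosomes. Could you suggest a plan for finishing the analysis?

First, isolate lysosomes from cells that have never received bafilomycin. Your pretreatment may have trapped the enzyme in the cisternae, and counting more gold cannot recover its usual route.

Make four preparations: normal and mutant cells, either untreated or exposed to E64d, leupeptin and pepstatin A for 24 hours. Exclude Golgi contamination, then run westerns matched for a lysosomal membrane marker, retaining the small fragments that labeling could miss. A mutant excess argues for lysosomal disposal. Proteolysis may hide that excess until inhibitors are present, and even then a negative cannot rule it out.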